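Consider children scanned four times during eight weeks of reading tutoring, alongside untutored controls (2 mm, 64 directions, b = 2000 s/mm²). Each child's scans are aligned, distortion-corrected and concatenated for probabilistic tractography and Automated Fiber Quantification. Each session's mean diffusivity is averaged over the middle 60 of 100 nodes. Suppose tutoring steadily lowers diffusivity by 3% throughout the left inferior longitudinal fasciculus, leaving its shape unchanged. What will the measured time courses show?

The main thing to ask is whether each session samples the same tissue. Pooling could give a slightly different bundle from tracking each scan separately, but that one bundle is then applied to all four sessions. With shape unchanged, it fits them all about equally well, so its sampling error is essentially a fixed offset within each child. Since the decline runs throughout the tract, choosing slightly different fibres or nodes still captures it. Pooling also doesn't average away the change, because diffusivity is calculated separately for each session.

What might not cancel is contamination from neighbouring tissue or fluid. A fixed contribution would dilute the percentage change, but halving it would require about half the measured diffusivity to come from unchanged material. That is implausible in the core-weighted middle of a large tract at 2 mm. Small alignment errors should mostly add scatter, having no reason to track tutoring.

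You should see a steady decline in the tutored children, reaching about 3%, or slightly less, by the last session, while controls stay approximately flat. From an illustrative baseline of 0.70 μm²/ms, that means ending near 0.68. Individual curves will be noisier, but the group time courses should reflect the real change.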